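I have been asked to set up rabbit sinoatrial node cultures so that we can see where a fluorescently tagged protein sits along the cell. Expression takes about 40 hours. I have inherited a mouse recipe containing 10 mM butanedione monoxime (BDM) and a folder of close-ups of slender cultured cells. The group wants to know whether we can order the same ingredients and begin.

Those close-ups cannot tell me what happened to the rest of the dish. Adult mouse cells shorten and round up by 40 hours in BDM, much as without it, while a few stay photogenic. For mouse, I would use 20 µM (S)-nitro-blebbistatin to keep both length and spindle fraction. About 6.5 µM ordinary blebbistatin keeps length, but loses some spindles and autofluoresces.

Laboratories disagree, though, and doses may not carry across species, so I need my own rabbit check. I will split about three isolations among BDM, no supplement, 20 µM (S)-nitro-blebbistatin and 25 µM blebbistatin, a dose that can suit rabbit cells.

At 0 and 40 hours, I will photograph random wide fields and calculate 100 × elongated cells / all cells, with rounded ones in the denominator. I also need cells per field to reveal detachment, and midline lengths, noting whether rounded cells are included. Length alone could look normal while spindles become rare. The pilot's decline and variability will set my final sample size.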